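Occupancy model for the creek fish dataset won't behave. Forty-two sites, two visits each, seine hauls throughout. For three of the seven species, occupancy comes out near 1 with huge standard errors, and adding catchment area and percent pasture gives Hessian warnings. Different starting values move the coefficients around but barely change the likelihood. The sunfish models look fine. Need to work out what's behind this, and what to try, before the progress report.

My best bet is that detection is too low for those three species to be separated from occupancy with only two visits. If most detections occur on just one visit, the model can fit nearly as well with fish everywhere but rarely caught as with fewer occupied sites and better detection. That would explain the flat likelihood and why the sunfish behave. With occupancy near 1, the covariates have almost nothing to explain.

The quickest check is to count sites with detections on both visits, one visit and neither for each species. Few or no double detections would support this. If nearly every site has a detection, the species really is widespread and the large errors are just a boundary effect. Then I'll profile the intercept-only likelihood over occupancy to see what range the data allow.

The covariates could be adding to the trouble. I'll log catchment area, standardize both, check their correlation and fit one at a time, plotting detections against each to look for separation. I should also compare detections between rounds, since a change in flow or season could call for a visit effect on detection, or mean fish moved between visits.

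If hauls were recorded separately, they may supply extra replication, though I'd need to nest them within visits because they aren't independent surveys. Otherwise, I'll try a Bayesian multispecies model with weakly informative priors, such as normal with SD 1.5 on the logit scale. I'll vary the priors and check that the sunfish aren't driving the shared detection estimate. More starting values won't help.

For the progress report, I'll give the sunfish models and any others that hold up, and report naive occupancy as a minimum for these three, stating that corrected estimates aren't yet reliable. The lasting fix is more visits or better detection rather than more sites. At a detection probability of 0.3, two visits find a species at only 51% of occupied sites, while five reach 83%.

If the three are open-water minnows or bass that I can identify underwater, and summer visibility exceeds about 1 m, snorkeling may detect them much more often than a small seine. The gain varies by species, so I'd snorkel before seining at some sites next round and add method to the detection model.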